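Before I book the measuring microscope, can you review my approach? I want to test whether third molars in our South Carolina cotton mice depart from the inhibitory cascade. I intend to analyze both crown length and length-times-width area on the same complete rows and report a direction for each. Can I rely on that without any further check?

Yes, that is a sound way to keep the choice of measure from silently deciding your conclusion. Cotton mouse third molars are larger than predicted by length and smaller by area, so either analysis alone would conceal half the picture. Using identical rows also rules out different specimens as the source of disagreement. It won't tell you which measure better reflects development, which remains unresolved.

Take maximum length and width on each molar, and build the length prediction from lengths and the area prediction from areas.

To judge how clear the directions are in your own sample, I suggest one addition that needs no microscope time. Compute D = (M3 − 2 × M2 + M1)/M1 per mouse for each measure, and bootstrap a 95% interval for each mean. Above zero means larger than predicted, below means smaller, and overlapping zero means no clear departure. Give a shared direction only when both intervals lie on the same side.

Book the microscope for six measurements per row, and report both results by name.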